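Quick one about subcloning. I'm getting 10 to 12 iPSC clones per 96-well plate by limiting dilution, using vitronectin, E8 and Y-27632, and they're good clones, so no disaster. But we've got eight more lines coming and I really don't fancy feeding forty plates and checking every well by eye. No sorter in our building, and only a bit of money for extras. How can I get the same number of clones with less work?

I'd swap Y-27632 for a better cloning supplement and seed fewer plates. CloneR2 is the easy option, while CEPT (chroman 1, emricasan, polyamines and trans-ISRIB) can be cheaper over many lines. Doubling your yield is a realistic hope, which would take forty plates down to about twenty. Try one plate of each condition against Y on a single line before committing.

- Harvest at 50 to 70% confluence, strain, and seed 0.5 to 1 cell per well in 100 µL. Going higher mostly buys mixed clones, and even perfect survival gives at most about 35 wells with a single founder per plate.
- Feed less. With CloneR2, follow its schedule for the first few days. With CEPT, leave the plates alone for three days. After that, every two or three days is enough while colonies are tiny.
- Screen once around day 7, mark the wells with one round colony, and feed only those. If you can borrow a plate imager, an early scan also gives better evidence of clonality.
- Stagger the lines in batches of two or three so they don't all need passaging together.

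The biggest saving comes from dropping 96-well plates at the seeding stage, if your clonality requirements allow it. Seed about 200 to 500 strained cells per vitronectin-coated 10 cm dish with the same supplement, using two densities per line. Circle well-separated small colonies around day 3 or 4, then pick them with a P200 around day 8 to 12. That leaves sixteen dishes to feed and no empty wells to search. The catch is picking time and the occasional mixed colony, so for edited lines, check the sequencing for mixed alleles and reclone any doubtful keepers.

Finally, check how many clones you really need. If these are unedited lines or the editing is efficient, 12 to 24 per line is often plenty, and you can freeze the remaining pool in case you need more.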